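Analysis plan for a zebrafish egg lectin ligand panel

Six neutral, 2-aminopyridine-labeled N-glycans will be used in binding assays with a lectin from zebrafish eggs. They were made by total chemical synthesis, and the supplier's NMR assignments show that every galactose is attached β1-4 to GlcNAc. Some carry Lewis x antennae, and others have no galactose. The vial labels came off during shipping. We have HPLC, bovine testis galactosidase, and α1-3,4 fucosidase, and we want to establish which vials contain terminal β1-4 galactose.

We will score the vials by ordinary digestion and retention shift. That reading can fail with glycans extracted from zebrafish eggs, where a Galβ1-4Gal cap resists bovine galactosidase and shields the antenna's fucose from fucosidase. These compounds are synthetic, however, and all their galactose sits on GlcNAc. No cap is possible, so neither a Galβ1-4Gal control nor further structural work is needed.

Each vial will supply three aliquots. The first will receive inactivated enzymes, the second galactosidase alone, and the third fucosidase followed by galactosidase. We will inject part of the third aliquot between treatments so that fucose loss is not mistaken for galactose loss. An ordinary galactosylated standard and a Lewis x standard will confirm enzyme activity.

A galactosidase-dependent shift in either digest will be scored as present. The NMR assignments already settle the linkage. A shift that requires fucosidase pretreatment will identify Lewis x galactose. A vial showing no galactosidase-dependent shift in either digest will be scored as absent, provided both standards digest completely. If either fails, we will repeat the run.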